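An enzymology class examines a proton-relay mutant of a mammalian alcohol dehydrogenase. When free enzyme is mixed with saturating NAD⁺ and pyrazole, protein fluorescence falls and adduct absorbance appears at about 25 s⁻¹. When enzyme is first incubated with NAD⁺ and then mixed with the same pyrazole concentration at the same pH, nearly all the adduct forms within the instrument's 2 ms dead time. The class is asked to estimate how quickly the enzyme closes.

**1. When would the saturated rate misrepresent closure?**

It would do so if the mutation made first-order chemistry after pyrazole binding rate-limiting, because adding pyrazole cannot overcome that delay.

**2. Does that happen here?**

No. Enzyme preloaded with NAD⁺ forms the adduct almost immediately, so pyrazole binding and its subsequent chemistry are both fast. The slow event comes earlier.

**3. What should the class report?**

They should make the ordinary assignment. With cofactor binding saturated and trapping rapid, closure occurs at roughly 25 s⁻¹, assuming that pyrazole captures the closed form.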